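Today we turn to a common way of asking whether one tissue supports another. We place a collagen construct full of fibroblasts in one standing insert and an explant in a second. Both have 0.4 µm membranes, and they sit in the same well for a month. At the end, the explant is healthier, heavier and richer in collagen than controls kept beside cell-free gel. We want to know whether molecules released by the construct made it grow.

Before answering, ask who made that collagen. A balance weighs everything you put on it, and fibroblasts are motile. In roughly three weeks they can turn up in the insert next door and wrap a specimen in new tissue. The specimen may remain perfectly viable. We don't know their route, although both inserts stand on a surface that cells can crawl along.

This warning rests on qualitative imaging, and experience differs between laboratories. It may not apply to your system, so here is how you find out.

Your most important decision comes before plating. Give the source an identity you can detect later, such as a stable fluorescent label or a different species, sex or genotype. Dyes get diluted, and shape and collagen I cannot separate visitors from native outgrowth.

Next, alongside the cell-free controls, set some constructs beside empty inserts. Any cells appearing there have crossed. But an explant might attract cells, so a clean blank cannot vouch for your experimental wells.

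Every week, examine the floor, the insert walls and the explant. Where you can't see clearly, fix spare wells at two and three weeks. Which came first, the improvement or the cells?

On the last day, image the explant undisturbed, then stain for nuclei on the floor and both sides of the membrane. Now comes the decisive test. Look for your marker in the explant itself, surface layer included, using source tissue and unexposed explants as positive and negative controls. Only then interpret weight and collagen.

State what fraction of wells had crossover, and show results including and excluding them. Where it occurs, try hanging inserts or a new plate at every medium change, and look again.

Finally, test filtered conditioned medium. Success supports a soluble mechanism. Failure leaves room for short-lived factors or reciprocal signaling. And if you never verified separation, report a co-culture benefit with contact not excluded.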